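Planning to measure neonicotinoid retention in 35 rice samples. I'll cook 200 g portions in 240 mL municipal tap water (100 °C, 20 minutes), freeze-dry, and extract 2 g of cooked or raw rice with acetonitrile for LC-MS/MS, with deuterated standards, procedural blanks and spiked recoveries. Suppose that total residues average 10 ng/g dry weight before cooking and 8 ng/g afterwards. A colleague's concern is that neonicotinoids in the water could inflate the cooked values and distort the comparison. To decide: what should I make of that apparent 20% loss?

A mass balance shows how much the water could matter. Assuming roughly 12% moisture, each 200 g portion contains about 175 g of dry rice. At 10 ng/g, that is about 1,750 ng of neonicotinoids before cooking, and at 8 ng/g it is about 1,400 ng afterwards. The apparent loss is therefore roughly 350 ng.

Neonicotinoids in municipal water, where detectable, are usually at roughly a few to a few tens of ng/L. At 10 ng/L, my 240 mL would supply 2.4 ng. Even at a generous 100 ng/L, with everything retained by the rice, it would supply 24 ng, or about 0.14 ng/g. That is under 2% of the cooked value, and correcting for it would move the loss only from 20% to about 21%. To contribute as much as the observed difference, the water would need around 1,500 ng/L, and nothing suggests that my supply is so contaminated.

The direction also matters. Anything added by the water raises the cooked result, so it could slightly conceal a loss but could not create one. My colleague's concern is too small to alter the interpretation at these residue levels.

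The comparison itself is sound. Both results are on a dry-weight basis, so absorbed water does not dilute the cooked value. Deuterated standards and spiked recoveries account for extraction and ionisation differences between raw and cooked rice, and the procedural blanks cover laboratory contamination. I will pair the raw and cooked values for each of the 35 samples and give the mean retention with its confidence interval.

I should take the result at face value: cooking this way lowers the measured neonicotinoid residues by about 20%, leaving about 80% in the rice.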